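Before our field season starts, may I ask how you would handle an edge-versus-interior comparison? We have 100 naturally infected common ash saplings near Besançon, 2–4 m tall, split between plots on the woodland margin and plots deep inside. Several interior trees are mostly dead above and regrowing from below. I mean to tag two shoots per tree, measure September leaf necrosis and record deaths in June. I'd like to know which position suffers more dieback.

Plan around those regrowing interior trees. In naturally infected common ash saplings, very leafy shoots, generally collar sprouts on severely affected trees, carry less leaf necrosis and are lost much less often by the next growing season. Only a small comparison of unmatched shoots stands behind that, but do act on it, because averaging such sprouts in could make your interior plots look too healthy.

Give every sapling a crown dieback score, and use it as your measure of tree health. Choose the tips of two lower branches within reach for your tags. At the September visit, tally all leaves, lesioned leaves and leaf scars. At the June visit, note whether each shoot is alive or dead, and call it missing if it was girdled beneath the annual shoot.

Set aside shoots with more than 20 leaves, a sensible first cutoff. Say that you have done so, and show their proportion, necrosis and mortality for each position. Then compare edge with interior on crown scores and on the remaining shoots, allowing for the grouping of shoots within trees and plots.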